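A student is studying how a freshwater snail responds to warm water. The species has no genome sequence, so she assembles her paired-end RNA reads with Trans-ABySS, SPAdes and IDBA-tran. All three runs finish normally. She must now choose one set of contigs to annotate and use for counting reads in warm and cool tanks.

1. Why not simply keep the best RSEM-EVAL score?

It mainly rewards completeness, tolerating duplication and misassembly despite its size penalty.

2. Would TransRate alone be fairer?

No. It favors lean, correct assemblies but forgives fragmentation, and can nearly reverse the order. Choosing the score largely chooses the assembler.

3. How should she decide?

She should run both on identical reads to check for disagreement, since labs' experiences differ. She should then eliminate candidates with clearly fewer complete BUSCOs or full-length proteins, and take the survivor with the fewest duplicated BUSCOs.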